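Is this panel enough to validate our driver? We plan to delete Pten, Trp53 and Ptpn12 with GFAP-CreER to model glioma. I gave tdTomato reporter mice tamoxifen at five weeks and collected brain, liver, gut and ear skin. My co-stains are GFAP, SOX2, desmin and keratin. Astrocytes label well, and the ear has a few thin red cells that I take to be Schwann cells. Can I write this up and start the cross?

Add CD31 to every tissue, starting with skin, and search the vessels for tdTomato. Your panel cannot identify endothelium, so labeled vessel cells can pass for Schwann cells. GFAP-CreER can recombine in a small fraction of skin endothelium, enough to give nearly every mouse angiosarcoma with your three genes, even where Pten/Trp53 deletion gives no cutaneous vascular lesions.

Collect head, extremity and perianal skin, plus mediastinum, from induced and uninduced mice. Section even what looks unlabeled. Find CD31-positive vessels first, then check the red channel. Confirm candidates with confocal stacks and nuclear ERG, and distinguish lymphatics with PROX1.

Report labeled cells as a fraction of endothelial cells at each site. Finding none among N gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells, spread across sections and mice.

If you find labeling, co-stain CD31 with Cre to test for current expression, and watch your cohort for dark skin lesions. The evidence comes from one line on a mainly FVB background, so yours needs its own count.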